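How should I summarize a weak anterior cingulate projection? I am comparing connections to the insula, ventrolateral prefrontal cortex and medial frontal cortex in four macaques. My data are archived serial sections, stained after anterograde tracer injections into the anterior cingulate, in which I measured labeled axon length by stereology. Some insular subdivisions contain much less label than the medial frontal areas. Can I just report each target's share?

Yes. Lateral cingulate connections get undercounted in human diffusion tractography, where dominant anterior–posterior bundles divert the computed streamlines. Your measurements come from tracer transported inside axons, which crossing bundles cannot redirect, so no orientation reweighting applies.

Confirm that each injection stayed within the intended cortex and that staining and sampling were comparable across targets. Divide each target's labeled length by that animal's total outside the injection site. Show all four animals individually, alongside their injection locations, and report the sparse insular subdivisions as lightly labeled from those sites.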